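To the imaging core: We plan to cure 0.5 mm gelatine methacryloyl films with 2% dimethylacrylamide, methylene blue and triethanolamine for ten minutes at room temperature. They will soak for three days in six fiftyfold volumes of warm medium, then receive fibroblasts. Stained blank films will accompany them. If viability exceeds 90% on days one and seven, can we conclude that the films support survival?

Background from residual dye is the obvious concern, but your blanks will reveal that. A short cure followed by warm washing also catches the eye, because a gel can set with most of its monomer unreacted. Embedded fibroblasts then suffer much more from dimethylacrylamide when warm, probably through faster uptake, which is why such gels are cured and washed at 4 °C.

That injury requires cells to be present while the monomer is. Yours arrive after six large changes over three days, and a small, water-soluble molecule diffuses out of so thin a film far faster than that. These are conditions in which ordinary washing works.

So yes, that result would show that the washed films support fibroblasts on their surface. Cure at room temperature, soak warm and book the imaging as planned.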